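How can a good drug look useless in a properly randomised experiment? Dissolve it in DMSO and polyethylene glycol, and give infected control mice the solvents alone. Those solvents suppress bacteria and inflammation, so the controls improve and the drug's margin shrinks. Any comparison is blind to an effect that both sides share.

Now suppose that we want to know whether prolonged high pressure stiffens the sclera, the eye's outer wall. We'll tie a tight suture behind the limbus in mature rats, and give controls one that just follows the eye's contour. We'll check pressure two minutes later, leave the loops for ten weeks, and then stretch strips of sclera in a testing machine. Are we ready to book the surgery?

Notice that our controls also get the carrier of the treatment, and we've assumed that it does nothing. If it acts, we lose that much of our signal. Here the carrier is the thread, and the intended treatment is pressure. You couldn't deduce this next fact: a loop that merely lies flat can double pressure within three to five weeks, even in a fully grown eye. It seems to tighten, for unknown reasons. We might compare two stiffened walls and announce that pressure changes nothing.

A pharmacologist can switch solvents. We need to keep the thread, so we change its fit. Leave it very loose, and look for daylight between nylon and conjunctiva after your final throw. Then take pressures weekly, in awake animals at the same time of day, right to the end. Set the pass mark before you operate: at least 80% of a sham's readings below 20 mmHg is a workable one.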